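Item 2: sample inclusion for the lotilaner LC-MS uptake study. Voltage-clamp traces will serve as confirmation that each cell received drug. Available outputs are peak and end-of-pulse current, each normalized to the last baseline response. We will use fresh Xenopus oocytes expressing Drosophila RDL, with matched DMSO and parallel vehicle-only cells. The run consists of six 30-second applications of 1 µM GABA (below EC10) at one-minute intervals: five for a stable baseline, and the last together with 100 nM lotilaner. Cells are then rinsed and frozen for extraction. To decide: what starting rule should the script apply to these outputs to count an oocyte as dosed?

Each oocyte sees lotilaner for only 30 seconds, with no preincubation, so the question is how much block can develop in that time. For illustration, an effective association rate of 10⁴ to 10⁵ per molar per second at 100 nM gives a time constant of 100 to 1,000 seconds. That means roughly 3 to 26% block by the end of the pulse, before allowing for solution exchange or a very lipophilic compound partitioning into tubing and membrane. High potency at equilibrium doesn't guarantee a fast effect. With GABA below EC10, any part of the block that depends on channel activation will be slower still.

Peak current may be reached before much drug has bound. End-of-pulse current has a better chance, but on this steep part of the GABA curve, a 5% change in effective agonist concentration can move the response by around 10%. Five baseline pulses and matched vehicle cells let you estimate drift and account for DMSO, but they cannot enlarge the drug signal. A properly dosed cell could therefore read close to 1.0 on both outputs.

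An inhibition cutoff, even one derived from vehicle scatter, risks rejecting many exposed cells. It could also retain those that accumulate drug fastest, biasing the uptake you want to measure. Lengthening the exposure to get clear block would change that measurement too.

What the trace can show promptly is that solution arrived. With lotilaner and GABA premixed in one reservoir, a sixth response is evidence of delivery, provided that reservoir was selected. The current alone cannot establish which solution it was.

I would have the script count an oocyte as dosed when its baseline is stable, the valve or run record shows the lotilaner mixture on pulse six, and that pulse evokes a clear current. Start with a permissive normalized peak of at least 0.2, simply to catch failed applications. Require no reduction in either output, and describe the traces as confirming perfusion rather than drug action.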